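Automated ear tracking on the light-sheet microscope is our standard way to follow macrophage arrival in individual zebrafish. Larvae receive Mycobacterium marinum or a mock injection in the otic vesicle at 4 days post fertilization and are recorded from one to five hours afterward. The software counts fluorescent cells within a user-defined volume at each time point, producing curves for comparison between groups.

1. Capture the ear with generous margins, because day-4 macrophages tend to pile up outside it. A lumen-only curve can stay flat despite recruitment.
2. Expand the vesicle mask to where infected and mock densities match in pilot wild types, then freeze that setting. No validated shell thickness exists.
3. Export lumen and shell counts, and plot their sum against mocks, which account for resident and wound-attracted cells.
4. Watch several movies to confirm coverage, since the supporting evidence is qualitative.
5. For lumen-only masks, inject on day 3, when cells enter more easily.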